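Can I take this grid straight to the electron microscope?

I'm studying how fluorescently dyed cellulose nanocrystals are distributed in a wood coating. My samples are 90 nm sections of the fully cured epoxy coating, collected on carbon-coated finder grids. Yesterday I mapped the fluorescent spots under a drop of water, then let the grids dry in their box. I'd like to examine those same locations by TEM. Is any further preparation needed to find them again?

Register the images using the finder marks and section edges, then go to your mapped spots as usual. Drying after wet fluorescence imaging causes trouble when nanocrystals lie loose on the film, where receding water can shift and cluster them. Those samples benefit from being deposited in about 1% gelatin. Yours are locked inside cured epoxy, so they cannot wander independently, and gelatin would add nothing. Check a few neighboring features to confirm each location, as you would for any overlay, and go ahead with your session.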